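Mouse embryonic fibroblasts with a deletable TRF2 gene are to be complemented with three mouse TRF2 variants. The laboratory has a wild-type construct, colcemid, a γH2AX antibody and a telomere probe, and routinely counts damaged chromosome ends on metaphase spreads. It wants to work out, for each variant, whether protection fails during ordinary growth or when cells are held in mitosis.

Most people would count foci after a 2 h arrest, call that interphase damage, and subtract it from a 24 h count to get mitotic damage. Following the foci back to their sources shows what this assumes.

Let A be damage inherited from the bulk of interphase, B damage arising near mitotic entry or in early arrest, and C the net gain thereafter. Then:

Early count = A + B

Late count = A + B + C

Difference = C

A fixed spread cannot distinguish A from B. The customary calculation sets B to zero because loss of protection normally seems to take around four hours of arrest. If B is substantial, it is both credited to interphase and removed from the mitotic result.

This misreading occurs with Ser62 mutants introduced into TRF2-depleted human fibroblasts, which protect interphase telomeres but permit metaphase foci at 2 h. The mismatch is known from one human line, and its extension to mouse cells is not established. For new variants, the missing information comes from observing interphase itself.

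First, fix untreated cells carrying each variant and count γH2AX foci at telomeres in interphase nuclei. Include wild-type rescue as the reference and deleted, uncomplemented cells as proof that damage can be detected.

Second, make spreads after 2 h and 24 h in 100 ng/mL colcemid, the conditions used for the human cells. Include undeleted cells to see the normal response, since overexpressed wild-type TRF2 suppresses the late rise in the human line.

Third, compare variant with wild-type rescue in nuclei and, separately, in early spreads. Do not subtract nuclear counts from spread counts to estimate B, as the assays resolve telomeres differently. An excess found only in spreads disqualifies the early count as an interphase measure.

Finally, publish all three counts, and let the untreated nuclei decide each variant's interphase status.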